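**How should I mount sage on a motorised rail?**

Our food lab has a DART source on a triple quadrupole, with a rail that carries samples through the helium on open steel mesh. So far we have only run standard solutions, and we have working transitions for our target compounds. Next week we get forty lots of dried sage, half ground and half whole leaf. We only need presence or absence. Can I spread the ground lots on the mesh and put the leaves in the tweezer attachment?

**Best answer:** Enclose both. Gas can sweep powder off mesh, and gripped leaves can char and crumble into the inlet. That happens ahead of the analyser, so selective transitions cannot distinguish leftover sage from the current lot.

With gloves on, fold a 7 cm cellulose filter disc (qualitative, 80 g/m²) twice into a cone. Load its tip with 10 mg of leaf or 20 mg of powder and clamp it closed without glue or staples. Vapours cross the paper while debris stays inside.

Park the rail with the tip on the gas axis, at a fixed height, with the holder clear of the stream and a 3 cm gap between source and inlet. Try 30 s in positive mode with 3 L/min helium, using 350 °C and a 50 V grid for leaves, or 200 °C and 350 V for powder.

Your setup is untested, so tune on triplicates until the weakest target reliably exceeds a signal-to-noise ratio of 3, staying within 400 °C and one minute. Expect some sensitivity loss. Run empty cones at each setting and after strong lots, and inspect for debris and browning.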